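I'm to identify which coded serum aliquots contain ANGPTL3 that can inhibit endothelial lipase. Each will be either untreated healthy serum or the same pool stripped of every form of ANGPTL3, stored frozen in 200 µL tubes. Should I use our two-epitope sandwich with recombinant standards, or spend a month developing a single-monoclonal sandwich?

Our kit reports a total, and totals exaggerate one component when others contribute. Drug loss from microsomes, for instance, can overstate metabolism because some drug disappears by other, unexplained routes. Here, apparently inactive monomer makes up most serum ANGPTL3, so the kit will overstate inhibitory trimers in the untreated tubes.

Could that change a call? It would need a tube containing monomer but no trimer, and neither kind fits. Untreated healthy serum has both, and stripped serum has neither. Extra signal from monomer only widens the gap between the groups, and nobody needs a trimer concentration.

I'll use the existing sandwich. I'll run each aliquot in duplicate beside known untreated and stripped samples, assign it to the control it matches, and report the two lists of codes.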